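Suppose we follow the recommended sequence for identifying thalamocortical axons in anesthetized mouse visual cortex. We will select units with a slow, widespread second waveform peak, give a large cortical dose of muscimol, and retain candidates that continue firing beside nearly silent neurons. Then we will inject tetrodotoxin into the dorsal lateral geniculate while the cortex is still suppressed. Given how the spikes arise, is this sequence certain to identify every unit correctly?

It gives strong evidence rather than certainty, as each stage shows.

Let a unit's baseline rate be R and its rate under muscimol be fR. For local neurons, f is close to zero. Axonal spikes are generated in the thalamus, and some persist, but f averages only about 0.2. Requiring f = 1 therefore rejects true axons. Different labs obtain different results, so estimate f in your own recordings.

Since these are group averages, an individual axon and neuron can overlap. Waveform supplies separate evidence, and comparison with neighbors shows whether the drug worked locally. If both groups are silent or both active, that comparison tells you nothing, and dose and spread need review.

Now remove the proposed source with 100 nL of 100 µM tetrodotoxin. A geniculate axon should fall from fR to nearly zero. Cortex must already be suppressed, since otherwise local neurons could also slow by losing their input. Persistent firing suggests another source or a missed injection.

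Run the full sequence, and call a candidate confirmed when its residual firing nearly disappears.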